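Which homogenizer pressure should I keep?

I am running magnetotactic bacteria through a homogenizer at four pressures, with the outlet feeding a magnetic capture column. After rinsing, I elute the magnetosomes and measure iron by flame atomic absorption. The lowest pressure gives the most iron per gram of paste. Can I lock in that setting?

Choose a pressure that leaves almost no whole cells, judged by inlet and outlet counts with a permeant DNA stain. Unbroken cells can survive magnetic washing and even 60% sucrose cushions, and only about 25–45% of their iron may be magnetite.

Readings are inflated by the factor 1 + ku/[f(1 − u)], where u is the unbroken fraction, f the magnetite share, and k cell recovery relative to magnetosomes (0–1). With equal recovery, 90% breakage adds roughly 25–45%, flattering gentler settings. That figure is only calculated, so check your eluates for cells by electron microscopy.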